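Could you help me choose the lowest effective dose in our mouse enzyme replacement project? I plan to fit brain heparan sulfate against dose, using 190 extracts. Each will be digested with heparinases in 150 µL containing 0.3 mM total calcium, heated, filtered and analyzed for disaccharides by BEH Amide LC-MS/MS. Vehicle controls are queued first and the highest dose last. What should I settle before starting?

Change the workup first, because fading separation could merge isomers, inflate late readings and make your highest dose look weak. After digestion, add 7.9 µL of 50 mM EDTA to every well, standards included, giving 2.5 mM. Then heat. Although heat alone stops heparinases, this column reportedly deteriorates quickly on calcium-containing digests lacking EDTA. Filter through regenerated cellulose, as polyethersulfone and polypropylene plates can leach PEG-like material. The protective effect has not been quantified, so randomize injection order and confirm steady resolution in a repeated pool before fitting your curve.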